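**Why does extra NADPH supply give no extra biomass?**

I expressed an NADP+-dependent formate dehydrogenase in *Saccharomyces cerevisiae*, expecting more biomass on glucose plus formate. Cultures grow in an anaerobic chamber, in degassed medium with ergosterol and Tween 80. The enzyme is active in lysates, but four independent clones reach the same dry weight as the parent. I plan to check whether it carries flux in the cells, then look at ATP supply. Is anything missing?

**Best answer:** Your plan is sound. There is a case where flat growth from an active NADPH enzyme misleads. In aerated cultures, formate inhibits respiration, and extra NADPH may raise reactive oxygen species enough to cancel the gain. There you would compare parent and construct with and without an antioxidant, looking for a gain peculiar to the combination. Reports on this are mixed, so check it in your own strain if you ever move to air.

Your cells, however, grow in an anaerobic chamber. They have no oxygen respiration to inhibit and essentially no oxygen for stray electrons to reduce, so antioxidant cultures would add nothing useful.

Go ahead and measure formate consumption in both strains against an uninoculated control, along with glucose, ethanol and glycerol. If the construct consumes no extra formate, look at uptake and intracellular conditions. If it does, and biomass per glucose is unchanged, NADPH probably isn't limiting. ATP is a sensible next suspect, because fermentation supplies so little per glucose.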